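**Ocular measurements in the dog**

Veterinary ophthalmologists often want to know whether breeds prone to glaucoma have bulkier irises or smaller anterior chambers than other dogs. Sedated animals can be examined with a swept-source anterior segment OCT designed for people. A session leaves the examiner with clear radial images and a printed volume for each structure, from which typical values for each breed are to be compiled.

Extend the iris outline to the ciliary body junction on every radial image before accepting the printed volume. This edit matters most for two reasons. Pigment absorbs light on its way to the root, so the software often ends the iris early even when the picture looks clear. The root also circles the eye at the greatest radius, where a thin missing sliver becomes a substantial ring of tissue. Taking more scans simply loses that ring again.

Next, work inward. Follow the outer border of the posterior pigment epithelium, and continue to the true pupil margin, which is easily confused with the lens beneath it.

Turn then to the chamber. If the angle recess has been marked back on the ciliary body, move it to the apex of the angle. Redraw any stretch of the anterior lens surface that the line fails to follow. Treat wide-angled eyes as carefully as narrow ones, and have a second examiner inspect the finished tracings.

To rebuild each volume, split the N evenly spaced full-width images at the scan axis. For each of the 2N halves, multiply the traced area A by the distance r from its centroid to the axis. Then V ≈ (π/N) Σ(A × r), in microlitres when lengths are in millimetres.

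Compare the answers with the printout. As a guide from human eyes, the recovered tissue makes up as much as a tenth or so of the iris, whereas the chamber loses about a hundredth. An iris that gets smaller, or a chamber that changes by more than a few percent, calls for another look at the tracing.

The human adjustment of about 3-3.5 µL cannot be assumed for dogs, whose eyes differ in size and shape. Where retracing every animal is impractical, retrace some from each breed, apply the mean paired difference to the rest, and identify those values as estimates. Report the spread of the differences too, and acknowledge that even expert placement of the root is uncertain.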